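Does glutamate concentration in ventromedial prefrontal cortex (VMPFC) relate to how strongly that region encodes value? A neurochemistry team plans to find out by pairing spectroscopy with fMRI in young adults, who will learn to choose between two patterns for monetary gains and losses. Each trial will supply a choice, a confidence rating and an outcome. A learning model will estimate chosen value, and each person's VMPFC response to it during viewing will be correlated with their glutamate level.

The standard estimate is the slope of activity on chosen value alone, but that slope also absorbs activity related to confidence. The reason follows from the way the trials unfold.

First, as someone learns, chosen value Q and confidence C rise together. Z-score both within participant and run, pooling gains and losses to preserve the higher confidence for gains. Call their correlation ρ.

Second, ignoring haemodynamic convolution for simplicity, describe viewing activity as

y = aQ + bC + noise.

Third, because Q has unit variance, regressing on Q alone gives an expected slope of

cov(y, Q) = a + ρb.

This is positive even when a is zero, provided ρ and b are positive. In young adults rating confidence while learning from monetary gains and losses, confidence is the better VMPFC predictor, and a shows no clear average effect. A correlation between glutamate and the simple slope could therefore come through a, b or ρ.

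Fourth, serial orthogonalisation with value entered first replaces C with C − ρQ. Substitution gives

y = (a + ρb)Q + b(C − ρQ) + noise,

which returns the same mixed slope. To estimate a, let both variables modulate one viewing regressor with orthogonalisation off.

Fifth, their overlap multiplies the variance of that estimate by roughly 1/(1 − ρ²), so inspect collinearity before relying on it.

Finally, fit value with and without confidence in one independent VMPFC mask, keeping the other regressors fixed. Test a and b against zero, and compare them with a paired t-test. The algebra cannot reveal what VMPFC computes, because ratings might themselves be the better measure of subjective value.

Correlate glutamate with a and b separately. If a fails and b is stronger, report that ratings explain the activity better. If the tests are inconclusive, collect more data. Describe glutamate as related to value coding beyond confidence only if a survives and glutamate correlates with it.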